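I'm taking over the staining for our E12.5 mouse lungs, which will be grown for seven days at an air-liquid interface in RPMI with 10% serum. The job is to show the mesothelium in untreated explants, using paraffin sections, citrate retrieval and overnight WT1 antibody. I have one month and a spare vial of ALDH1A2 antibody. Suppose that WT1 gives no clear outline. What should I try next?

My instinct would be to adjust the technique, but that assumes the pattern seen in embryos still exists in cultured tissue. A stain can be working perfectly on cells whose expression has changed, and then no optimisation will restore the expected picture. I could spend my month on retrieval buffers, or decide that good cultures were ruined.

In week-old explants like ours, WT1 doesn't reliably mark a mesothelial layer even in controls. Nor does ALDH1A2, so the spare vial is no safeguard. The cause hasn't been established. KDR also fails while EMCN still shows the vessels, which warns me against equating a lost marker with lost cells.

My next run will therefore put uncultured E14.5 lung beside the explants, processed identically. If that fails too, I'll troubleshoot the stain. If it's properly outlined and the explants aren't, I'll take that as pointing to culture and stop adjusting. I'll record the mesothelium as not assessable, with no defect scored, and use the remaining weeks to test whether the markers hold in shorter cultures.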